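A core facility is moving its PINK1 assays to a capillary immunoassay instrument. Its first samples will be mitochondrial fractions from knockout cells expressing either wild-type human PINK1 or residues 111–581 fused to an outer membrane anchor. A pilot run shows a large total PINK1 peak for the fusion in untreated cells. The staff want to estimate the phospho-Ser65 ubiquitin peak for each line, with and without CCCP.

An estimate scaled to the PINK1 peak would assign the strongest signal to a sample that may read at background. To see why, consider how the peak arises. As a rough guide:

Signal above background ∝ PINK1 amount × fraction activated × ability to recognize ubiquitin.

The pilot measures only the first factor. The second appears to depend on PINK1 engaging the TOM import complex, which an anchor bypasses. Changing the detector does not change this, so predict little or no signal from the fusion in either condition, even though such fusions have been reported to recruit Parkin. Wild type should activate on depolarization, as should 111–581 behind an HSP60, OTC or F1-ATPase beta presequence.

The activated fraction also depends on a predicted helix, residues 111–135, packing against the C-terminal extension. Verify that everything from Ile111 onward is intact.

The controls follow from these factors. At controlled expression, run the fusion beside wild type, kinase-inactive D384A and HSP60–PINK1(111–581), which changes the route while keeping the fragment. Compare vehicle with 10 µM CCCP, starting at three hours. Confirm depolarization by OPA1 cleavage and import by basal PINK1 cleavage.

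Because the factors vary independently, measure PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin separately. For each, calculate:

Relative signal = (target area ÷ mitochondrial loading control area) ÷ the same ratio in depolarized wild type.

Abundant, uncleaved PINK1 without phospho-ubiquitin fits anchoring. Normal accumulation and phospho-Ser228 without phospho-ubiquitin suggest failed substrate recognition. Reduced accumulation with neither phosphorylation suggests a catalytic or helix interface defect. On blue native PAGE, interface mutants lose the roughly 700 kDa PINK1–TOM complex more severely than D384A does.

The anchoring evidence is narrow, does not exclude weak activity, and is mixed across labs, so check the prediction on your instrument. If the fusion gives a peak, titrate its expression and compare phosphorylation with Parkin recruitment.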